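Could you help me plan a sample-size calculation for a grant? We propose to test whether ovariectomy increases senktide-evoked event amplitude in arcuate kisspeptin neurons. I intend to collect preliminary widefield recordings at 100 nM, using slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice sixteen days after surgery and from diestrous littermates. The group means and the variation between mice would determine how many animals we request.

Settle the illumination before collecting those numbers. Ovariectomy multiplies resting fluorescence severalfold in this preparation and strengthens the senktide response. With light chosen for the littermates, the largest events might clip, distorting both the difference and the variance that your calculation uses.

1. Try two or three mice per group at a single setting with no saturation at rest. Apply senktide, and see whether ovariectomized peaks remain in range while diestrous cells remain well above noise.
2. If one setting cannot deliver both, keep exposure and gain constant and equalize baseline histograms with the illumination control. Put the 90th percentile below roughly 30% of the camera's range. Ovariectomized slices should need around one third of the setting, and possibly far less.
3. Document the power for each slice, and check whether the groups bleach differently.
4. Convert events to (F − F0)/F0, where F0 is the resting level, and average within each mouse. Define the endpoint as relative fluorescence, since unequal resting calcium would influence it.

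Base your animal request on the variation among those unclipped mouse averages and the smallest difference you care about, and write the same acquisition procedure into the grant.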